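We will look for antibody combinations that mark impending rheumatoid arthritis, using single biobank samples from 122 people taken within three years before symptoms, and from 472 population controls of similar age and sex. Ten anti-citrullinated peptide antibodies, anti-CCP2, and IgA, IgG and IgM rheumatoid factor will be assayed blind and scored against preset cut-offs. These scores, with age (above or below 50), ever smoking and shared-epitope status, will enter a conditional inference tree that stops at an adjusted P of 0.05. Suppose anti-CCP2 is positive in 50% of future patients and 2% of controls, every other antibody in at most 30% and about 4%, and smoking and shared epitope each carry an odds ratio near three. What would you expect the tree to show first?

I start from how the tree chooses: it tests each variable against case status and splits on the strongest association. Anti-CCP2 would be positive in about 61 future patients and 9 controls, giving an odds ratio near 50 and a chi-squared of roughly 215. The best rival antibody, at about 37 patients and 19 controls, reaches roughly 80. Smoking and shared epitope would each give around 25.

Could something besides impending disease separate these groups? I wonder about storage time or handling, since blinding would not cancel a systematic difference between case and control tubes. But antibodies keep well frozen, and the control positivity rates look ordinary. To reverse the ranking, an artefact would have to create a large share of the anti-CCP2 positives while sparing related assays, which seems implausible.

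I also wonder whether the preset cut-offs favour anti-CCP2 by making it more specific. However, it has both higher sensitivity and fewer false positives, so its lead is not simply a threshold trade-off. Its overlap with the other citrullinated peptide antibodies will affect later branches, but the first choice tests each variable separately.

I expect the first split to be on anti-CCP2, with an adjusted P far below 0.001. The positive node should hold about 70 people, roughly 87% of them future patients, and the negative node about 524, roughly 12% of them future patients. Further splits are likelier in that larger negative branch. Those percentages reflect the case-control sampling, so they are not population risks.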